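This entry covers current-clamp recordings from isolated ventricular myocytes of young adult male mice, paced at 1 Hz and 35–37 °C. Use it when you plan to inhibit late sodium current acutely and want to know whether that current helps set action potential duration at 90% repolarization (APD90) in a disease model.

1. Apply 10 µM eleclazine, because it shortens APD90. Avoid 30 µM ranolazine, which prolongs APD90 here despite inhibiting late current, and despite its familiar off-target, IKr, being negligible.
2. Treat wild-type cells too. They also shorten, so responding does not demonstrate excess late current.
3. Compare each cell's percentage change from baseline with time-matched vehicle, because recordings drift.
4. Repeat with an unrelated selective blocker, since eleclazine might act through another target. Conclude that late current contributes only when both drugs shorten APD90.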